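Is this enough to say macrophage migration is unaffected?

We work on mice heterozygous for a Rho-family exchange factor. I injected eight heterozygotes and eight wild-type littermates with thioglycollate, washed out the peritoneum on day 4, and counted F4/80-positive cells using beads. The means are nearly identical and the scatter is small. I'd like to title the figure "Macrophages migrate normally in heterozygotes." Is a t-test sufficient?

Your only time point is day 4, when cells have had days both to arrive and to disappear. A genotype that slows both processes could leave the total untouched, and no statistical test on those totals would reveal it. This cancellation is plausible rather than proven, so check your line directly.

Repeat the elicitation, and on day 4 randomly give each genotype either intraperitoneal LPS (1.25 µg in 250 µL) or PBS. Use an LPS batch that clearly depletes wild-type lavage counts. After four hours, count live macrophages, gating out eosinophils. Fit log(count) ~ genotype * treatment. The exponentiated interaction, Q, is the heterozygote LPS/PBS ratio divided by the wild-type ratio, and Q above 1 points to defective exit. Finding significance in just one genotype doesn't establish a difference.

Regardless of the outcome, do an 18-hour transwell on cells that never saw LPS, comparing genotypes both without attractant and with 10 ng/mL MCP-1.

Your title is justified, for these conditions, only if the confidence intervals from both assays lie within equivalence margins chosen in advance.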